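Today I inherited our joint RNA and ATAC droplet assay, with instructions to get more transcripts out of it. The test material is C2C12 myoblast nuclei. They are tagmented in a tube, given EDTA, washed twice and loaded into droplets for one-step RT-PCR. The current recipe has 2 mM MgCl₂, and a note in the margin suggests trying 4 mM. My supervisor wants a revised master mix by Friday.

If I score only transcripts, I'll miss the cost: 4 mM also reduces the share of ATAC reads in peaks. The likely culprits are lingering Tn5, revived by magnesium, and loose adapters acting as primers. So Friday's recipe gets 4 mM MgCl₂, 1 µM double-stranded decoy that our primers cannot amplify, and 0.5 µM adapter-complementary oligo blocked at its 3′ end. These are droplet concentrations, and everything goes in before loading. Against additive-free controls sequenced equally deeply, I want roughly the peak share of 2 mM and the UMIs of 4 mM.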